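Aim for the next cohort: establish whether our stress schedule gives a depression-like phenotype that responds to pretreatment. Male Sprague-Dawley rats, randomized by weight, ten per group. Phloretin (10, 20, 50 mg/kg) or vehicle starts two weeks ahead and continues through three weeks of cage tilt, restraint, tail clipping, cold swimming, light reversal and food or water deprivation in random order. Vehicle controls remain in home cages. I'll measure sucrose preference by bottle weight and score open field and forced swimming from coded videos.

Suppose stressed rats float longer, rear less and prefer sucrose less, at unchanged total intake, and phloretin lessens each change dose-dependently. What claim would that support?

Suppose we get this pattern, the coded scoring is sound, and our interpretation still turns out wrong. What could we have missed? The first candidate is movement. Restraint, deprivation and tail injury could leave rats tired or sore, so that they rear less and float more, and phloretin might simply improve their physical condition. That could contribute to those two measures. To explain everything, though, it would also have to shift drinking from sucrose to water. Choosing between adjacent bottles takes little strength, and unchanged total intake shows that the rats are reaching them and drinking normally. A purely motor explanation is therefore unlikely.

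The second candidate is prior experience of water. Our stressed rats have had cold swims and our home-cage controls have not, and rats learn to float with repeated exposure. That could account for an appreciable part of the immobility difference, so we should give that comparison the least weight. However, the phloretin groups have the same swimming history as the stressed vehicle group, and learned floating cannot explain reduced sucrose preference.

Finally, recent food or water deprivation could distort the sucrose test. We would expect a substantial difference in thirst to show up in total intake, which is unchanged. Giving all groups the same access to food and water before testing keeps this concern small.

We could therefore claim that the schedule produces a depression-like phenotype in male Sprague-Dawley rats, including anhedonia-like behavior, and that phloretin given before and throughout stress attenuates it dose-dependently. Sucrose preference anchors the claim, with rearing and floating in support. That meets the cohort's aim. We should describe the effect as preventive, since this design does not test reversal of an established phenotype or identify a mechanism.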